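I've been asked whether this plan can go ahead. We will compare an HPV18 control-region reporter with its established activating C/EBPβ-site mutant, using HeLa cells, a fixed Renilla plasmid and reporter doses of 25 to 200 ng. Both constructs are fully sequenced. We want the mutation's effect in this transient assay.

A stray cloning error is the obvious fear, but full sequencing disposes of it.

I do notice that we depend on one old stock, and inherited oddities can masquerade as results. In E. coli K-12, relic sugar genes can make an introduced sugar-attachment pathway look inefficient.

For a comparable false negative here, the cells would have to be unable to support activation through the site. That can happen in C33A, where this mutation may do little, possibly because the remodellers BRM and BRG1 are scarce. Accounts differ, so I would check that line with a site mutant, as overexpression proves nothing about it.

But we are using HeLa, which is already known to support this site, with the mutation lowering activity about fourfold. I'll approve the plan unchanged, normalise each dose to Renilla, and report the mutant's area under the dose-response curve relative to wild type.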